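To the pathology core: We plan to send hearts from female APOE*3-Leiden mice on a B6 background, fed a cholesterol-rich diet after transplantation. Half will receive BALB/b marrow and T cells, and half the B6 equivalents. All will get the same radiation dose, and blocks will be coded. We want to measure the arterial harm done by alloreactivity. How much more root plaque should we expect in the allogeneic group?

Irradiation is the usual concern because it alters plaque, but your groups receive equal doses. What they don't share is the origin of the cells that make the thing being measured. Replace a tissue and you import its hereditary tendencies, which may add to the intended effect, cancel it or reverse it.

Your allogeneic mice will get macrophages from an atherosclerosis-resistant strain, and your controls will get them from a susceptible one. You might therefore see less plaque. That can happen in Ldlr−/− recipients even when the BALB/b T cells are enlarging lesions, with donor genetics the likely, unproven explanation. Not every laboratory sees it, and I can't promise a direction in your model. Two groups could easily hide the harm you want to measure.

Please add a marrow-only group for each donor, transplanted on the same days. Comparing those two will check whether donor strain matters in Leiden mice. For your main result, we will subtract mean plaque area after BALB/b marrow alone from that after BALB/b marrow plus T cells. This should be positive if alloreactivity is harmful. The same subtraction for B6 serves only to check the need for a mismatch, and should be near zero. We will test the difference between them as a donor-by-T-cell interaction.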